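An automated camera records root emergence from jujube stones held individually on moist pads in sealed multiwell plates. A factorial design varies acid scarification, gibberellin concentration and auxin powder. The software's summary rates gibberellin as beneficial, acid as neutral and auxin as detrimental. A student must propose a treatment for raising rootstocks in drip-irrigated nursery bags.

A quick recommendation of gibberellin alone would mistake performance in sealed wells for performance in draining bags.

**1. Why might the ranking change?**

Wells retain chemicals and moisture. In bags, gibberellin may wash away before enough enters an unscarified stone, and powder may cause less mold. A losing combination could then become the best. These mechanisms are unconfirmed, and jujube needs its own test.

**2. Does a neutral average show that acid does nothing?**

No. Acid could hurt without auxin and help with it, so the student should inspect each combination. Even consistent failure in wells would not establish failure in soil.

**3. What should decide the recommendation?**

A trial in normally irrigated bags should decide it. Using doses from the plates, give about 70 stones each no treatment, each factor alone, acid plus gibberellin, or all three. Scarify, neutralize, wash and dry before soaking, then dry again before powdering. After at least two months, compare live seedlings per stone sown with a binomial model. Keep every component until those counts are in.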